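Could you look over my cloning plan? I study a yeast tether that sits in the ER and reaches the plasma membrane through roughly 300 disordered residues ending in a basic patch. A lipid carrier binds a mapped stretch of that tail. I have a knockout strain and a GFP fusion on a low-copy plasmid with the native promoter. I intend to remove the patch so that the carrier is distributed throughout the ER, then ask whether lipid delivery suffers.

Your deletion leaves 300 disordered residues held at only one end. Yeast Ist2 mislocalizes and appears to aggregate in that state, even from its own promoter, while a substitute plasma membrane anchor rescues it. Poor delivery could therefore just mean that you have lost functional tether.

1. Graft the mapped binding stretch onto the cytosolic side of a well-behaved ER resident. This design is untested, so pilot several versions, with spacers of about 25 to 40 residues on the ER side.
2. Keep the truncation as a comparison. Add a reanchored version, which restores tethering and so will not relocate the carrier.
3. Image everything in the knockout beside full-length protein and an ER marker. Look for a nuclear ring, and redesign if weak signal or stray puncta recur across transformants.
4. Confirm carrier recruitment against a binding-site mutant, and only then measure delivery.

The warning comes from microscopy of one tether, and results differ between labs, so let your own images decide whether your protein tolerates a free tail.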